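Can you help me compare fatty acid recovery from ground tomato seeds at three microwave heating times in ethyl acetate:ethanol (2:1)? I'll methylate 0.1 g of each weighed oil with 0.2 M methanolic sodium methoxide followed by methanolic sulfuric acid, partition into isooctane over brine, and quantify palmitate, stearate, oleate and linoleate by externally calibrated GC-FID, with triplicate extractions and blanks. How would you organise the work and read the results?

The first consideration is whether four fatty acids adequately represent tomato seed oil. Linoleate usually supplies a little over half, oleate roughly a fifth, and palmitate and stearate most of the remainder, together making about 95% or more. Even a large proportional change in the omitted acids would shift the total by only a percent or two, so the coverage is adequate.

The solvent does more than dissolve oil, since ethanol also extracts some sugars, phenolics and water. Longer heating could therefore increase extract weight without recovering more lipid. This cancels when the fatty acid content of a representative aliquot is multiplied by the whole extract's mass.

Leftover solvent could also form ethyl esters during methylation, but a few milligrams would compete with millilitres of methanol, making the loss slight. Methoxide converts glycerides, and the subsequent sulfuric acid, added in excess and warmed, esterifies free acids and any soaps. All four methyl esters partition strongly into isooctane over brine.

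The plan is sound. Divide one mixed batch of ground seed into nine portions, and run the three times in random order with fixed power, solvent ratio and cooling, recording final temperatures and carrying blanks throughout. Evaporate gently to constant mass, weigh and mix each oil, and methylate an accurately weighed 0.1 g. Use a fixed isooctane volume and dilute into the calibration range of each methyl ester. Convert ester masses to fatty acid masses, using a factor of about 0.95, then multiply milligrams per gram of oil by grams of oil per gram of dry seed.

Compare this recovery across times, reporting composition as percentages of the four measured acids. Rising recovery with steady composition means more complete extraction, while rising weight alone suggests co-extracted material. A selective fall in linoleate would suggest oxidation. If recovery levels off, choose the shortest time on the plateau.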